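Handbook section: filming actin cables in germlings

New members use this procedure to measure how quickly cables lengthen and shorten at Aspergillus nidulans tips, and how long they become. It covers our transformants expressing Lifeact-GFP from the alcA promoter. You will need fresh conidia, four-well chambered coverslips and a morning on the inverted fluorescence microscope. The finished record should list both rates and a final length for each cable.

1. **Prepare minimal medium with 2% threonine and 0.01% glucose.** Our usual alcA carbon source, glycerol, makes enough Lifeact to stabilize cables and slow their growth about sixfold. Inducer plus trace repressor gives lower expression and nearly normal dynamics.
2. **Pipette glucose from a stock.** Add 50 µl of 2% glucose per 10 ml of final medium. Accuracy matters because tips swell without glucose, and the signal almost disappears at 0.1%.
3. **Incubate overnight at 28°C and image in the same medium.** Standardize inoculum, volume and timing, since glucose depletion may change expression.
4. **Bracket 0.01% glucose for each new transformant.** Take the dimmest trackable condition, because less Lifeact means less interference.
5. **Film at 5–10 frames per second for 30–60 s.** Using in-focus cables, calculate length change per second separately for each direction, and log length before disassembly.
6. **Check for about 0.4–0.6 µm/s and 2–5 µm.** Slow, meshed cables indicate excess marker, so raise glucose slightly.
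7. **Compare with a separate GFP-tropomyosin strain on 2% glycerol when possible.** Validation of this recipe is sparse, and mild stabilization may remain.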